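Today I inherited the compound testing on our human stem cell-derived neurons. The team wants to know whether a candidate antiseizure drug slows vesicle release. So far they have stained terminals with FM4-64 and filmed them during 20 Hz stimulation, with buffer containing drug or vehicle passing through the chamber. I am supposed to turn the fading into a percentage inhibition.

Fading depends on both how often vesicles fuse and how much dye each fusion releases. Buffer exchange cannot remove FM4-64 that is still lodged in membrane, so some may be internalized again. A drug that halved dye escape would then resemble one that halved exocytosis.

I will rerun both groups with about 1 mM Captisol, a β-cyclodextrin scavenger, present from the wash onward. Above all, it must be flowing while I stimulate, when fresh dye reaches the surface. Cyclodextrins can also bind drugs, so I need to check our compound's free concentration.

Support for this approach comes from hippocampal cultures, and not every lab agrees. For our cells, I will compare FM4-64 alone with FM4-64 and FM2-10 each in Captisol, under both drug and vehicle. If the quicker-dissociating FM2-10 still fades sooner, I must improve clearance.

Then I can take runs with stable baselines, subtract the signal remaining after a closing 100 seconds at 20 Hz, and calculate k = −(dF/dt)/F every 20 seconds. For matching windows, percentage inhibition is 100 × (1 − k(drug)/k(vehicle)).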